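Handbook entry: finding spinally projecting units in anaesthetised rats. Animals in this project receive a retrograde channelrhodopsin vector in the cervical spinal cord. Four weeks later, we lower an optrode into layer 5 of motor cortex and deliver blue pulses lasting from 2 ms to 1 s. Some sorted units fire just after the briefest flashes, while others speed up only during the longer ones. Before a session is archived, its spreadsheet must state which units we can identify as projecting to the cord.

1. Check which cells carry the opsin, because that sets the rule. Slow responders deserve a tag in locus coeruleus when expression is confined to noradrenergic neurons, which appear to inhibit their neighbours. Even there, labs report mixed results, so check locally. Our labelled cells are cortical pyramidal neurons, which excite their neighbours. Use the usual strict timing criteria.
2. Analyse the 2–5 ms pulses, since longer illumination gives activity more time to spread through the circuit.
3. Require reliable, prompt, tightly timed spikes, because synaptic relays add delay and variability. Reasonable starting limits are responses on most trials, latency under about 5 ms and jitter under about 1 ms. Pilot these, then fix them.
4. Compare evoked and spontaneous waveforms to exclude light artefacts and spikes from other cells.
5. Leave units that respond only to long pulses untagged, since synaptic drive could explain their firing. Some may still project to the cord.
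6. Where an identity is critical, stimulate the cord and test for spike collision, which checks the projection directly.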